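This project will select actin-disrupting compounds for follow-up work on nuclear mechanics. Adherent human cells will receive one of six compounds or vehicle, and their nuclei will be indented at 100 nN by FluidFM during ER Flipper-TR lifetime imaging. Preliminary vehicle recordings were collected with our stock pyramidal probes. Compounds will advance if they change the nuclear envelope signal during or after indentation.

Selection will rest on sharpened cylinders (1 µm aperture, 50° bevel), whose more local loading can expose actin effects that pyramids mask. Pyramids also appear to add stress on withdrawal, lifting envelope and ER lifetimes further, so using them could eliminate active compounds and distort recovery.

With hold duration and retraction speed constant, we will compare two regional lifetime differences against vehicle: indented minus baseline, and first after retraction minus last in contact. Positive withdrawal values will not be fitted as relaxation. Because supporting evidence is limited, a pilot with a known actin disruptor will come first.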